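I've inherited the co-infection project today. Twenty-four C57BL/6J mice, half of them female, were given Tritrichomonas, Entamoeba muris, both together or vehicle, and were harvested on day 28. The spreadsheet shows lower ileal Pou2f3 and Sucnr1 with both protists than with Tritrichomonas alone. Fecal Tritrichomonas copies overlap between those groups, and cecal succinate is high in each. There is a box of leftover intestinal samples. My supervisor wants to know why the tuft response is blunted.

Suppression is tempting, but do I actually know that the Tritrichomonas loads match? I only know that shedding does. The cecum can lose protists without the feces showing it, and cecal burden is what tracks these transcripts. The succinate doesn't reassure me either, as it can stay high through a weakened response. Ileal contents would be closer to the tuft cells, but qPCR on them is too patchy.

So I need the cecal tubes from that box. I'll take about 150 mg each, bead-beat, heat at 95°C for five minutes and bead-beat again. Then I'll run ribosomal DNA qPCR against amplicon standards diluted from 10⁷ copies.

I'll plot both transcripts against cecal and fecal copies separately, which also tests a relationship that so far has slim support. Then I'll fit expression on cecal burden, group and sex. If co-infected mice sit lower along the same line, I'll write "associated with lower cecal burden," without excluding suppression. If they fall beneath it, I'll look for an additional mechanism. Until then, reduced cecal burden is my leading untested explanation.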